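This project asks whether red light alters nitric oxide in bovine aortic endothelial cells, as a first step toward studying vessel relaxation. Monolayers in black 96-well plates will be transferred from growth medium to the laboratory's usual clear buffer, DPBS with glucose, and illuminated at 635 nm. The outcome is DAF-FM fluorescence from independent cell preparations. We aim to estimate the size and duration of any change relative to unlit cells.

The fuel in the exposure buffer will be settled before the main comparison. A single lit-versus-unlit test in our usual buffer could mistake a fuel-dependent result for a general property of endothelium. Red light can raise this signal by around 15% with pyruvate, leave it unchanged without substrate, and depress it by around 20% with succinate. Glucose cannot be presumed equivalent to pyruvate. Support for this pattern is limited to one retinal line, wavelength and probe, so we will verify it in our cells.

1. The reference condition will be DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. A pilot will place it alongside glucose and substrate-free buffers, each with foil-covered shams on the same plate. Initial exposure will be 0.8 mW/cm² for 60 minutes, or 2.88 J/cm².

2. Effects will be expressed as 100 × (exposed − sham)/sham for each buffer and time. Buffers will never be pooled, because opposing responses could cancel. Raw fluorescence will accompany all percentages, which low baselines inflate.

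3. The predicted direction and number of preparations will come from pilot data in the buffer chosen for the main experiment.

4. Several doses spanning 3 J/cm², a provisional plateau, will be produced by varying duration. Irradiance will remain constant because weaker illumination can yield more signal per joule.

5. Plates will be read immediately and at intervals for several hours, allowing for an early dip and a rebound near 90 minutes. Since the fluorescent product accumulates, slopes will serve as estimates of production rate.

6. Specificity will be assessed with a nitric oxide scavenger and with illuminated wells containing dye but no cells.

7. Any null or negative response accompanied by dim shams will trigger a repeat in pyruvate before the dose is revised.

Conclusions will name the fuel used and will not extend to complete medium or intact vessels.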